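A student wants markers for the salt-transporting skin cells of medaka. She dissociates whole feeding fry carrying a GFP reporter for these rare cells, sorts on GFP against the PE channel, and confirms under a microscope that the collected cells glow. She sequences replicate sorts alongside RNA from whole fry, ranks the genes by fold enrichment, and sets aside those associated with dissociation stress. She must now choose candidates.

Fold enrichment favours abundant transcripts exclusive to any cell type that the sort concentrates, whether or not that type was wanted.

**Question 1. Why might her leading genes belong to another organ?**

For an exclusive gene, enrichment is roughly (s·x + b)/(r·x + b), where s and r are the cell type's shares of sorted and reference RNA, x is expression within that type, and b is background or a pseudocount. Abundant transcripts approach s/r, while modest ones are squeezed towards one. If pancreas supplied 4% of sorted RNA and 0.2% of the reference, its enzymes would approach 20-fold. They could outrank both stress genes and real markers.

**Question 2. Why are her checks insufficient, and what should she add?**

Digestive cells may autofluoresce or weakly express GFP, so they can pass the gate and the microscope in every replicate. She should run reporter-negative siblings through the same gate and divide their positive-event rate by the transgenic rate. This estimates the autofluorescent share, and an appreciable share calls for tighter gating. She should also image the viscera for faint GFP and test a pilot sort by qPCR for elastase, trypsin and chymotrypsinogen. If these are enriched, she should remove the viscera or require a second label. These precautions are reasoned but untested, so she should repeat the qPCR to see whether they helped.

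**Question 3. How should she choose and confirm candidates?**

She should annotate the leaders by tissue, suspect any block from one organ, and flag genes that track it across replicates. Most importantly, she should locate known markers restricted to her cells and search to that depth, even beyond the first hundred genes. Widely expressed genes can be present with little enrichment.

Candidates across that range need in situ hybridization in intact fry, since qPCR on sorted RNA repeats any contamination. She should expect many to fail, and should check stress-like candidates before discarding them.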